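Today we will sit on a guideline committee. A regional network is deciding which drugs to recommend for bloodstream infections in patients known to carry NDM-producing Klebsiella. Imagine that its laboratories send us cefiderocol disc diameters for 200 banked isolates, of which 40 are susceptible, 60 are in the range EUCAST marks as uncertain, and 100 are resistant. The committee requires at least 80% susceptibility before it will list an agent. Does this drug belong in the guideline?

A small cefiderocol zone is weak evidence of resistance in these bacteria. Their minimum inhibitory concentrations, or MICs, tend to lie near the breakpoint. The drug also enters through iron uptake systems, so agar composition probably matters, as does the brand of disc.

You might reason that even if all 60 uncertain isolates were susceptible, we would reach only 50%, so we can reject the drug. But that trusts the bottom 100, and more than half of those could be susceptible too. They could reverse our decision.

So we keep the 40 clear susceptible results and send all 160 others for broth microdilution. We use iron-depleted, cation-adjusted Mueller-Hinton broth, or a validated commercial version after consulting EUCAST's warnings. We inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours. The MIC is the first well with only faint haze or a button smaller than 1 mm, unless the kit says otherwise. Susceptible means 2 mg/L or less, provided the current table agrees.

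Now add the MIC-susceptible isolates to our 40, divide by 200, and state the method. We need 120 of the retested isolates to be susceptible to meet the threshold. Until we know, 20% is just a provisional floor.

Could we skip the work and apply a correction? No, because the evidence rests on few products and probably few clones, without patient outcomes, and real resistance does occur. We check locally by testing the 40 in broth as well and tabulating categories above, within and below the uncertain range. We say how uncertain zones were counted, and look for at least 90% agreement overall, with false resistance in no more than 3% of MIC-susceptible isolates. We also calculate false susceptibility among MIC-resistant isolates. Finally, a reference laboratory checks some conflicts, because commercial broth tests can be wrong too.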